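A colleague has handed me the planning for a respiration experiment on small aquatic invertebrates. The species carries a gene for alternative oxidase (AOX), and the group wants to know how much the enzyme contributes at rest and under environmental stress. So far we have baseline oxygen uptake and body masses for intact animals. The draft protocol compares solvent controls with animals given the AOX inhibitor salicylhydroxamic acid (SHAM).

I should measure what SHAM removes in the presence of potassium cyanide (KCN), and build the conclusion on that. Given alone at high doses, either inhibitor can lift a resting animal's oxygen use by something like two- to threefold. Stress may flatten that response or turn it downward. The draft's subtraction could thus yield a negative contribution at rest and a believable but wrong one under stress.

This has not appeared consistently across laboratories, so my first job is to test it in our species. I will pilot a dose series, including SHAM with and without KCN, and keep the smallest dose that gives maximal suppression of cyanide-resistant uptake. I may have to accept some stimulation.

Next, every condition needs four groups of about ten animals, receiving vehicle, SHAM, KCN or both. I will equalise solvent and pH and run blanks for all four, knowing that reactions requiring tissue will escape correction. Exposures must be equally long, or I cannot separate stress from duration.

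For analysis, I will fit drug, condition and their interaction, adjusting for mass and run date. Each inhibitor's change from that condition's vehicle keeps its sign.

Then I will compute apparent AOX capacity as rate(KCN) − rate(KCN + SHAM), and record the second term as residual consumption. Capacity can be larger than baseline respiration and is only as sound as SHAM's specificity. If the group needs normal AOX flux, we need oxygen isotope discrimination.

Before writing up, I will rule out pathway percentages if either drug raises uptake or their individual reductions total far more than 100%. No change with SHAM might mean that inhibition and stimulation balanced.

If SHAM does stimulate, I will add catalase to test for peroxide involvement. I will also score responsiveness and oxidative damage, attributing neither to AOX without a second inhibitor or knockout.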